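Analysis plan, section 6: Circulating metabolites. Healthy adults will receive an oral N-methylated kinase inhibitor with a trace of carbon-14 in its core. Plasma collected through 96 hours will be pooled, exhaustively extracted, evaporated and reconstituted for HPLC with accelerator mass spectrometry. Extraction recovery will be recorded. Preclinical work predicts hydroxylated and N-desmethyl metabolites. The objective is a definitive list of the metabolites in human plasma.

Workup can convert a hydroxylated metabolite into the N-desmethyl product without reducing recovery. Untouched aliquots spanning 96 hours will therefore be frozen before pooling. Before the list is finalized, these will undergo one cold protein precipitation, without evaporation, and prompt high-resolution LC-MS beside the processed extract. Candidates, including parent plus 15.995 Da, will be confirmed by retention time and fragmentation, and their signals compared relative to parent. Any found only in fresh aliquots will be reported as circulating but unquantified, with the product peak flagged as potentially representing both compounds.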